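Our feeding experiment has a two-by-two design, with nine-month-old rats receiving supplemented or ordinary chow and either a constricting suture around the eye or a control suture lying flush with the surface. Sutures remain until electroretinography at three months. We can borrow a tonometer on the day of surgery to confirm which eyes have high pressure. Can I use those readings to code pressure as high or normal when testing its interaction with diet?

A normal pressure on the day of surgery does not predict a normal pressure a month later. Flush sutures appear to tighten, even on fully grown rat eyes, and often cause sustained hypertension by weeks three to five. That would blur your pressure factor.

Leave control loops so slack that the finished thread stands visibly clear of the conjunctiva. Forceps clearance alone is insufficient. Borrow the tonometer every week, and specify beforehand that controls need, say, at least 80% of readings under 20 mmHg. Evidence is limited and slack loops sometimes fail too, so inspect every eye's trend.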